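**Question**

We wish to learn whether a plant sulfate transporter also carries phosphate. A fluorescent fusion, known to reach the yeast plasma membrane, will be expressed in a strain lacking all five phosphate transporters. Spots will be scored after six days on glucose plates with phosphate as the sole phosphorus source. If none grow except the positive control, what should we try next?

**Model answer**

Mistargeting is the natural suspicion, but this fusion reaches the membrane.

The test, however, needs enough activity to produce something visible, and such readouts miss low levels. In fly ovaries, a genetic driver can silence genes in cells where its fluorescent reporter is invisible, probably because silencing takes less activity. Similarly, a minor capacity for phosphate transport probably could not meet a growing cell's needs, and we might wrongly declare the protein sulfate-specific.

Next, support basal growth with 1 mM glycerol-3-phosphate, which can let a weak transporter outgrow empty vector. Pregrow with it, wash, starve for four hours, and spot on 0, 0.1, 1 and 10 mM phosphate, each with and without the supplement. Before calling the protein inactive, examine supplemented plates at three days for a phosphate-dependent advantage over empty vector.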